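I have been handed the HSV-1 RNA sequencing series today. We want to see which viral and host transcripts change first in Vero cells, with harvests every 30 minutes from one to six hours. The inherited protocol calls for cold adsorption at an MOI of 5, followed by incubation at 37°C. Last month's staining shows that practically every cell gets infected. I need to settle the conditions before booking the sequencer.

Cells infected together can start expressing viral genes hours apart, apparently in large part because of events inside the nucleus. Neither complete infection nor tighter entry will therefore give me single-stage libraries. Temperature is my best tool. After an hour's binding at 4°C and a cold wash, I'll jump straight to 39°C, start the clock, and maintain that temperature through every harvest. I'll also raise the MOI to 20 to shorten the lag from first to median onset. Each harvest needs an equally heated mock. Since the evidence rests largely on a heat-responsive reporter, I'll first check native ICP4 onset at 37°C and 39°C.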